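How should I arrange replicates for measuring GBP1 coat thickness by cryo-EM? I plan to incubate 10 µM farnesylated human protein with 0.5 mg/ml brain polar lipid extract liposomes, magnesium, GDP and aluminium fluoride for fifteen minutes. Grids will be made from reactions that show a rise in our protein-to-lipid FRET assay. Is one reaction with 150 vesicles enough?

Best answer: Before counting, ask whether the objects will be what you think, because a protein able to enclose its own lipid anchors can build convincing structures off the membrane. GBP1 does this when the lipids favour self-assembly. Anionic Folch fraction I can leave mostly free discs, which resemble small coated vesicles.

You, however, are using polar extract under conditions that support stable coats. Experience differs among labs, so binding should be checked, but your FRET step already does that. This leaves an ordinary replication problem.

Vesicles from one tube are subsamples. Keep your recipe, run at least three independent reactions with separately prepared liposomes, and measure about fifty vesicles from each. Expect a fringe near 28 nm, and report the mean and spread of the reaction averages.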